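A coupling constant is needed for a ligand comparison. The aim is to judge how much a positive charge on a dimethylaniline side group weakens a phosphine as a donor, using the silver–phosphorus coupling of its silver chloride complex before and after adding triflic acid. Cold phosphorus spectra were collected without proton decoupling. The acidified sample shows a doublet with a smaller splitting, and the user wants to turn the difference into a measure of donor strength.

Repeat the spectrum with proton decoupling before using that number. Triflic acid tends to expel AgCl even from cold samples, and the resulting phosphonium P–H splitting, around 500 Hz, mimics a reduced silver coupling. Collapse to a singlet exposes it.

To obtain a real Ag–P value, chill fresh complex in CD₂Cl₂ with dry ice and add one equivalent of HCl as a 4 M dioxane solution. The added chloride appears to bind silver and prevent its precipitation. Load the tube cold at −70 °C, then step through −60 °C to at most −50 °C until a decoupled doublet resolves, watching for decomposition. Verify the ammonium proton by ¹H–¹⁵N HSQC.

Even this coupling cannot isolate the effect of charge. The product is best described as a zwitterion with two chlorides on silver, so the metal's coordination has changed too. Report the difference as the combined effect of protonation and chloride binding. That description relies on calculations for one ligand, so compare your coupling with values computed for your own dichloride.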